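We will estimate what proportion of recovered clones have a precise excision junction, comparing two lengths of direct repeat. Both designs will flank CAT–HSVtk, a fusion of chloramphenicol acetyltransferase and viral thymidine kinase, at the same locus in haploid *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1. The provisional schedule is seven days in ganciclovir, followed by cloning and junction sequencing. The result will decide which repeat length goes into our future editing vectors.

That schedule would make both designs look poor, because ganciclovir at up to 2 mg/mL only slightly slows Ha1 with CAT–HSVtk, and most sampled clones would retain the cassette. We will therefore select without chloramphenicol in 10 µg/mL 5-fluoro-2′-deoxyuridine, which kills most carriers of this strain and spares wild type. Cultures that look dead on day seven will be kept for outgrowth at about three weeks. Every isolated clone will be genotyped by PCR, with marker-positive survivors counted separately. We will sequence the confirmed excisions and compare designs by precise junctions per clone tested.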